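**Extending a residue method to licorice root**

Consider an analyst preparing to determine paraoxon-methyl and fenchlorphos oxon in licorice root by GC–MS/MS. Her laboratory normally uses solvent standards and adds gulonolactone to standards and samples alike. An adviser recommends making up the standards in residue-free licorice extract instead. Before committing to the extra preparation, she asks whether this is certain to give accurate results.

With solvent standards, she risks passing noncompliant material. In Daikenchuto, after C18 and aminopropyl cleanup and with 0.1% gulonolactone, these oxons are underestimated by about half, even though the chromatographic checks look normal. Licorice must be assessed separately.

Yes, matrix matching is a sensible first remedy, because it exposes standards to the same surroundings as samples. It is not certain to work, as its ability to correct this particular loss has not been established.

She should first spike finished blank extract and solvent at the limit, with protectant in both. After the usual interval, she injects alternating triplicates and subtracts the unspiked signal. A response ratio below 70% excludes solvent calibration. A ratio of 70–120%, with relative standard deviation up to 20%, permits it if pre-extraction spikes also pass against fresh standards. Other results require investigation.

Where the ratio is low, she prepares matrix-matched standards, or uses standard addition, keeping all standing times equal. She then analyzes root independently spiked before extraction, from the lowest reporting level to the highest, and adopts the calibration that meets those same criteria.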